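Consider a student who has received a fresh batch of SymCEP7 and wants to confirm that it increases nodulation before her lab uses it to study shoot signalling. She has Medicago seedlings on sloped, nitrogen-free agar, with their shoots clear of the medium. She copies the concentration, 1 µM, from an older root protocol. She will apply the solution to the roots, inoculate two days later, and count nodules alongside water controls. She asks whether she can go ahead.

The effective dose of this peptide depends on where it enters the plant. Its receptor, CRA2, acts in the shoot vasculature. Peptide supplied to roots mostly remains outside the endodermis and needs roughly two days to appear in the root's vascular tissue.

Trouble arises when someone carries a root concentration over to the shoot and bypasses that barrier. On Medicago petioles, you get promotion from 10 pM to 10 nM, no detectable change at 100 nM, and sparser, later nodules at 1 µM. Anyone making that move needs a new dilution series and should begin dosing by inoculation.

Now look at where our student puts her solution. It goes on the roots, just as it did in the protocol she copied, and the shoots do not touch the medium. For this route, about 1 µM is the right concentration, and her two-day lead allows for uptake. Diluting to 10 nM would leave her with an ineffective root treatment and might make her discard a good batch.

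So she should proceed as planned. She assigns about 24 seedlings to peptide and a similar number to water, spreading each treatment over several plates. She treats the roots, waits at least 48 hours, and inoculates both groups from the same rhizobial culture. She grows them side by side, takes an early count to follow nodule emergence, and makes the main count at 14 days.

She then compares nodules per plant between the groups, allowing for variation among plates, and reports the difference with a confidence interval. Because she is checking an established effect under its usual conditions, she may specify beforehand a one-sided test for an increase. Last, she repeats the assay with a separate sowing. If the treated roots reproducibly carry more nodules, she can take that at face value and conclude that the batch is active.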